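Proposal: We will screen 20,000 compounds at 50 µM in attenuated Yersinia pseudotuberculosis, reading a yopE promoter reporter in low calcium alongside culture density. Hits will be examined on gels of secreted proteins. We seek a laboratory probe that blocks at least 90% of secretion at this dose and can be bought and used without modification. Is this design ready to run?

Review: You are judging a process by its aftermath, which can look normal when only part of the activity survives. T cells given ample peptide, for example, can overlook a loss of antigen-presenting molecules, probably through saturation. Your reporter has a similar gap, since its feedback seems to engage only at about 70% inhibition, and it may well miss compounds that halve secretion.

That costs something only if those compounds are wanted. Any that meet your 90% requirement should dim the reporter, and the weaker ones would be rejected anyway. Run the screen as proposed, and measure secretion on the hits alone.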